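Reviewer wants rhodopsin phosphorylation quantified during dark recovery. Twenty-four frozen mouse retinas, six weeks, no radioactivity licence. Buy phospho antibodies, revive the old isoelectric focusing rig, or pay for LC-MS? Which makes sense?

I would pay for LC-MS, provided the facility has phosphopeptide experience and can deliver within a month. It resolves unphosphorylated, singly and multiply phosphorylated rhodopsin, which gives the reviewer a quantitative recovery curve.

1. Confirm that the retinas were collected in darkness at defined times and frozen promptly. Six groups of four, including dark-adapted and immediately post-bleach, would work well.
2. Pilot on spare dark and bleached retinas in the first fortnight. Homogenise under dim red light straight into 7 to 8 M urea to stop kinase and phosphatase activity.
3. Wash the membranes and digest with Asp-N, which releases the C-terminal peptide carrying the phosphorylation sites. Skip phosphopeptide enrichment, because you need the unmodified peptide as your denominator.
4. Run the samples in random order and report each phosphorylation state as a fraction of the total. Order synthetic standards now, since highly phosphorylated forms are under-detected. Without that correction, describe the values as relative.

Isoelectric focusing with a rhodopsin immunoblot is the better choice if someone nearby has run it, or if the reviewer cares about the most heavily phosphorylated species. Otherwise, reviving the rig could consume all six weeks.

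Phospho antibodies suffice for relative change at one named site, but neighbouring phosphates can alter binding. Check specificity before buying, since one that accepts either of two sites still binds after one phosphate is lost and can understate recovery. Keep part of each homogenate frozen so that blots remain a fallback.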